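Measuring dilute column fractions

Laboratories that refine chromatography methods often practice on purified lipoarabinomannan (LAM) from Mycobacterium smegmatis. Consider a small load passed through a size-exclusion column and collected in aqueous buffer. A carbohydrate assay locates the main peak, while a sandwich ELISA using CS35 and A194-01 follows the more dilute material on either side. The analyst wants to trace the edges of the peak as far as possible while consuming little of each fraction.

The response to LAM depends on how many arabinan ends are exposed. Succinate and other esters are thought to conceal many of them, so assaying fractions as collected can waste much of the potential signal. Mild alkaline deacylation cleaves these esters and leaves the glycan intact. With this antibody pair, it can lower the saturating concentration about eight- to tenfold. That figure should not be assumed for another species, so the column load is tested first.

Combine a sample with one volume of 0.5 N NaOH, warm at 37 °C for a provisional two hours, add equimolar acid and desalt. Prepare a control using base that has already been neutralized. Titrate both at equal recovered carbohydrate and calculate gain = control EC50 / treated EC50. Establish each detection limit separately from the blank mean plus three standard deviations.

If the limit improves, treat aliquots of all fractions and the standards alike. Always use antibody-coated wells. Hydrolysis also removes the anchor's fatty acids, which impairs adsorption to bare plastic but imposes no net cost on capture by CS35.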